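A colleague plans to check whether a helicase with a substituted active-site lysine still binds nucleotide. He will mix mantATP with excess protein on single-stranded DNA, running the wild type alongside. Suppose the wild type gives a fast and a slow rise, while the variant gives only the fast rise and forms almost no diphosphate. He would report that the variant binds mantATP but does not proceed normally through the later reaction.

A fluorescence trace reveals a step only when that step produces a net change in brightness. This is why a missing phase in an actively hydrolyzing enzyme is ambiguous. The label might be insensitive to the step, or dimming from released product might conceal it. In that case one would measure diphosphate affinity and try another analog.

Here the wild type shows that mant reports the later event under these conditions. The variant also makes almost no diphosphate, so there is essentially no departing product to conceal a rise. The product assay independently supports a block after binding.

He should carry on in the usual way, keeping buffer, DNA and temperature matched between the proteins. He should subtract the nucleotide-only background, fit the variant's rise to one exponential, and plot its rate against enzyme concentration to characterize binding. His claim does not require deciding whether the wild type's slow rise is cleavage or something preceding it.

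No second label is needed. I would approve the plan and the proposed reading.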